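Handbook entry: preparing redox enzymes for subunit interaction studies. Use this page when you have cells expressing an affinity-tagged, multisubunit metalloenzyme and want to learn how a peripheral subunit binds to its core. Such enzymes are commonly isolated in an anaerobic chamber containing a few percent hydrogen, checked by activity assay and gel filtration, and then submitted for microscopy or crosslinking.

1. Choose the atmosphere by subunit retention, because protecting cofactors need not preserve contacts.
2. For FdhF contacts in E. coli formate hydrogenlyase, purify in air. Hydrogen-containing chambers preserve hydrogenase activity but leave almost no FdhF, while air keeps some.
3. For other enzymes, evidence is lacking, so split one cell batch between both atmospheres, matching everything else. Scale up whichever gives more peripheral subunit per tagged subunit.
4. Confirm that the subunit co-elutes, since activity and peak shape cannot establish its presence.
5. Report any air exposure, because oxygen can damage metal sites.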